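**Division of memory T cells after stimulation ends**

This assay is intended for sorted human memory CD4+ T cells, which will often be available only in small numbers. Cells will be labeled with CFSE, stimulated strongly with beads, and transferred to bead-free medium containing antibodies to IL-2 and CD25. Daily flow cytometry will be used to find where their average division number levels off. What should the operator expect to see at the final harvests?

Be prepared for thin late counts. In strongly activated human naïve T cells, this blockade costs survival, partly through loss of IL-2 signal. Adding 31.6 U/mL IL-2 with the blockers keeps more of those cells alive without detectably extending division. Memory cells may respond differently, so run this pilot before committing scarce samples.

1. Activate labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. Matching the conditions that work for naïve cells makes any difference easier to interpret.

2. Remove the beads and wash twice, so that neither the stimulus nor the activation dose of IL-2 carries over.

3. Replate one set of wells with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. This is the key condition, because omitting IL-2 for fear of extra division may sacrifice cells you could keep. Include both antibodies, since IL-2 cannot be assumed to leave division unchanged when CD25 is unblocked.

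4. Prepare a second set with blockers alone and a third with plain medium. Blockers alone provide the reference for both survival and division. Plain medium shows division including any contribution from the cells' own IL-2.

5. Count live cells in each generation daily for four days. Include counting beads, because percentages cannot show how many cells have disappeared.

6. Divide the count in generation i by 2^i to obtain the cohort number, C_i. This removes the doubling at each division, which would otherwise mask death. Follow survival as ΣC_i and mean division number as Σ(i × C_i)/ΣC_i.

7. Compare the two blocked conditions to choose the working medium. If blockers alone give a clear plateau with enough cells, the supplement is optional. If IL-2 raises division, try a lower dose first. If it raises late cohort totals while the means match, use it for the scarce samples.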